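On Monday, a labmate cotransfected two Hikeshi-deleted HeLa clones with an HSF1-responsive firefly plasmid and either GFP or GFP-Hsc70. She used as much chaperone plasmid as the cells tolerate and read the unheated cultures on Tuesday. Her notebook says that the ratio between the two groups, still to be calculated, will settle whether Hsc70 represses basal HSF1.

Taken at face value, that ratio could wrongly rule out repression, because it will probably exceed one. Heavy expression does not substitute for Hikeshi-mediated import. The chaperone largely misses nuclear HSF1 while remaining free to assist firefly luciferase in the cytoplasm. Such protection could explain extra light, though it has not been demonstrated. She should repeat the transfection with graded amounts of Hsc70 bearing a classical nuclear localization signal, keeping her original construct for comparison. Once imaging confirms nuclear entry, a drop in both light and DNAJB1 mRNA would support repression.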